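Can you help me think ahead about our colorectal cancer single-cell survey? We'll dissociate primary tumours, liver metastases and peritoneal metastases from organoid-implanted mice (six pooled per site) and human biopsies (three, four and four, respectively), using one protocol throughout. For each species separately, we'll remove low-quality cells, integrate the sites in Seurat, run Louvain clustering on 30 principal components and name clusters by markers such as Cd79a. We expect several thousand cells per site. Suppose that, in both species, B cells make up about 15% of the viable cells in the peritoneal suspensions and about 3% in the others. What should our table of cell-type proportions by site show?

If this table came out wrong despite clean quality plots, I would first suspect the filter. B cells contain little RNA, so a gene-count cutoff chosen for tumour cells could silently discard them. To erase a fivefold difference, though, it would have to remove over 80% of peritoneal B cells while sparing those elsewhere. A shared, modest cutoff makes that unlikely, and I could check the discarded barcodes for Cd79a.

Next I wonder whether clustering the species separately could group cells inconsistently. Cluster boundaries may differ, but each site comparison sits within one species and one clustering. Even 3% of several thousand cells gives roughly a hundred B cells, with distinctive markers and counterparts at every site, so integration should preserve them. I would just sum the B cell subclusters and treat plasma cells consistently.

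Dissociation could distort the tissue's composition, but the stated percentages already describe the viable suspensions, so that bias lies upstream.

I therefore expect the table to show B cells at about 15% in peritoneal metastases and about 3% in primary tumours and liver metastases, a roughly fivefold enrichment in both species. Capture and filtering may shift those figures modestly, and the other cell types' combined peritoneal share will be correspondingly lower.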